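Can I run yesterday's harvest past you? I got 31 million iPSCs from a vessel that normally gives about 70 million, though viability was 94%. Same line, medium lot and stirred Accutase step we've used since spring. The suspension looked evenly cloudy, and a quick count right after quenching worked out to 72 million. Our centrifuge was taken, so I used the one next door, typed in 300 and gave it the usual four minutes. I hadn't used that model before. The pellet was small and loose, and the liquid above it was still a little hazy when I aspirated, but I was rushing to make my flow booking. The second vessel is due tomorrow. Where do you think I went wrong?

My best bet is that the centrifuge was set to rpm, so you spun at 300 rpm instead of 300 × g. On a typical benchtop rotor, that is only about 15 to 20 × g, far too little to pellet single cells in four minutes. Your count of 72 million shows that the culture and dissociation were fine, and the loose pellet and hazy liquid suggest that the missing 41 million went into the aspirator.

Check the display next door, or its run history if someone has used it since. If it really was at 300 × g, the next possibility is too little time at speed, since some models count acceleration as part of the run, and a larger or fuller tube takes longer to clear. Hard braking can also stir up a soft pellet. An extra couple of minutes and a gentler brake would cover both.

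Tomorrow, use your usual centrifuge if you can. Otherwise, select rcf or × g, confirm that the rotor setting matches the one installed, and run 300 × g for five minutes with moderate braking. Toggling the display should show roughly 1,200 to 1,400 rpm on a typical swinging bucket rotor. Count after quenching and again after resuspension, expecting to recover around 85 to 90% or better.

Pipette the supernatant into a sterile tube and keep it until that second count is done. If it looks hazy or the yield is short, count a sample and spin it again at 300 × g for five minutes. That turns the same mishap into a short delay.

Yesterday's cells should be fine to keep using at 94% viability, provided you seeded by the final count. The flow data are probably fine for a routine marker check too, although a weak spin favors larger cells and clumps, so repeat anything sensitive to that, such as cell cycle analysis, on tomorrow's harvest.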